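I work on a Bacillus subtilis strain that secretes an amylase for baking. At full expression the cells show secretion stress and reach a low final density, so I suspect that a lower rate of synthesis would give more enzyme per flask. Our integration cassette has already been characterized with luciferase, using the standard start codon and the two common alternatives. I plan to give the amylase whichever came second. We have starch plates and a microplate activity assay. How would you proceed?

I would let the amylase gene choose its own codon. The sequence after a start affects its strength, probably in part through mRNA folding, so the runner-up with luciferase could be much stronger or weaker with amylase. Even the common starts can swap places.

1. Check the first few codons for another in-frame start, which might keep expression going despite your change.
2. Make the cassette with all three start positions fully randomized, and sequence the pool to confirm an even mix of bases.
3. Patch about 190 integrants onto starch. The chance of including any given codon is 1 − (63/64)^190, or about 95%. Many may be inactive.
4. Grow those with halos in liquid, and compare secreted activity and biomass with your current strain.
5. Sequence the best, remake them in a clean background and repeat the assay.

The support for this approach is limited and comes from E. coli. Bacillus may accept a different range of starts, so check on the first plates that you get a useful spread of halos.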